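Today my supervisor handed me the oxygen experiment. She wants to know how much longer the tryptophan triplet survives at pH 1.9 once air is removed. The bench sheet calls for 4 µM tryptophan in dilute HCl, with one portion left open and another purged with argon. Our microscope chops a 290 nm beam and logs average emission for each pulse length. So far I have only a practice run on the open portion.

The recipe needs changing before I touch the argon. With acid alone, ground-state proton exchange runs at about 0.8 µs⁻¹, almost the same as triplet decay in air. Illumination seems to push tryptophan toward its brighter zwitterion, producing a rise at 0.5–10 µs that can swamp the triplet signal. Fitting dark states to that would spoil my oxygen comparison.

Buffer should fix it, odd as HEPES looks at pH 1.9. The exchange rate there is roughly 0.8×10⁶ s⁻¹ + 0.8×10⁹ M⁻¹s⁻¹ × [HEPES], so 40 mM makes it about forty times faster and leaves negligible distortion.

First, I'll dissolve 0.953 g HEPES, add the tryptophan, titrate with HCl and make up to 100 mL. Both portions will come from that flask.

Next, I'll test concentrations from zero to 40 mM with the beam at its strongest. Losing the visible hump is not enough, because some rise could remain buried in the decay. The shape also has to stop responding to buffer.

Then I'll measure both portions at 5, 20, 50 and 90 kW/cm², keeping the duty cycle around 1%. Purging should enlarge the triplet amplitude.

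The global fit needs a triplet, a radical relaxing over 60–100 µs and one slower dark state. Triplet amplitude is b/(b + kt) and its relaxation rate is b + kt, so 1/kt gives the survival time she wants. Below saturation, b equals the excitation rate times the fluorescence lifetime times the intersystem crossing rate. I need the acidic lifetime, nearer 1 ns than 3 ns, or the crossing rate will come out too small.

Finally, I'll check a buffered neutral control, expecting kt around 0.74 µs⁻¹ in air and 0.09 µs⁻¹ without oxygen. I can't assume those numbers hold in acid, and a protonated triplet of about 26 ns would escape our 100 ns pulses.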